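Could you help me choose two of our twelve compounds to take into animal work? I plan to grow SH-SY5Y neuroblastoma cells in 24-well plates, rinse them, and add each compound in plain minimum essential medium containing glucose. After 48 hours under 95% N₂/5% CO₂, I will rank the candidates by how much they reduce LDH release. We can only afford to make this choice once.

Your ranking needs injured vehicle controls, so dose unstarved cells in deoxygenated complete medium containing 10% serum. Plain medium may leave almost nothing to rescue, probably because serum withdrawal reduces the ATP consumed by protein synthesis.

Before ranking, compare hypoxic and normoxic plates with and without serum over 24 to 72 hours, and choose clear but incomplete injury. That check matters because labs' results differ. The evidence covers one neuroblastoma line, while some non-neuronal tumour lines die more without serum.

Expect translation inhibitors to rank well, and measure your finalists' effects on protein synthesis before committing animals.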